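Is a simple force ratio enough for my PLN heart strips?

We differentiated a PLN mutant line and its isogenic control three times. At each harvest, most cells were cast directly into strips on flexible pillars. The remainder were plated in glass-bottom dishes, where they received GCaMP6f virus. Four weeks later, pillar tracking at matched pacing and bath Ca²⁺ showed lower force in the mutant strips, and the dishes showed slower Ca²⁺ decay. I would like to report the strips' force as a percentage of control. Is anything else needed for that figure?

Yes, the ratio is enough, provided you give its uncertainty.

Seeing PLN and GCaMP6f together, I first checked which cells got the virus. When the tissue generating the force expresses that sensor for weeks, its Ca²⁺ binding can partly rescue the mutant and slightly impair the control, narrowing the gap. You added virus only to the dishes, after the cells for the strips had been set aside. The strips therefore already give you the comparison you want.

Divide mean mutant force by mean control force within each differentiation and multiply by 100. Subtract that from 100 if you prefer to show the percentage lost. For an overall estimate, average the three log ratios, calculate a t interval and transform back. Show individual strips in absolute units too, colored by differentiation, so readers can judge consistency.

In the legend, say that the Ca²⁺ traces came from separate GCaMP6f-expressing monolayers, because those kinetics describe cells carrying the sensor. The force panel needs no such qualification and can go ahead as planned.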